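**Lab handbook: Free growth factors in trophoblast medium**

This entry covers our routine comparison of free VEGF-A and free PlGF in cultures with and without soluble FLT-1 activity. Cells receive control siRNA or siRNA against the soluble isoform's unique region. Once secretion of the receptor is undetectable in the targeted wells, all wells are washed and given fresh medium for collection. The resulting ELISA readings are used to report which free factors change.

An unchanged ligand needs special care when an antibody is used to neutralize the receptor, because the antibody may free one ligand and leave another bound. Here the receptor is depleted before collection starts, so proceed with the ordinary comparison, without a displacement assay.

1. File the receptor measurement with the run. It documents that the targeted cultures had no detectable soluble receptor to retain either factor.
2. Use our ELISAs validated for free ligand, with samples inside the standard range. An assay that also detects complexes could hide a change in the free level.
3. Normalize to viable cell number, because transfection can alter how many cells are secreting.
4. For each factor, calculate the ratio of knockdown to control across independent cultures, with a confidence interval. The interval shows how large a change could have been missed.
5. Report an increase as evidence that soluble FLT-1 limits that free factor, and a flat result as no detectable net effect. Avoid converting either into a pool size, since secretion and uptake also shape the concentrations.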